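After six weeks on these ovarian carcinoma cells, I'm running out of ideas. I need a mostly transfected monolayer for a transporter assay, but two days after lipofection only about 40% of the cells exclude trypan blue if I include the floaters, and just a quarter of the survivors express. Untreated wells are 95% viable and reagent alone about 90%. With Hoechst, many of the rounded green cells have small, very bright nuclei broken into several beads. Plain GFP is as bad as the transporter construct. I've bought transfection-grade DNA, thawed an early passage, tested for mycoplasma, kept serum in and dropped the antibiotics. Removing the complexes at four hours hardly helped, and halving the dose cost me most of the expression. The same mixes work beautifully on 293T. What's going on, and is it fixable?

Your cells are most likely undergoing apoptosis in response to the plasmid DNA itself. It's probably fixable, and I'd first try a pan-caspase inhibitor, which blocks apoptosis and can substantially raise both survival and the fraction expressing. The beaded nuclei are typical of apoptosis, and your controls largely clear the lipid alone and the transporter. Cytosolic DNA sensing, for example through cGAS and STING, would fit, and 293T cells are deficient in that pathway. Further lipid tuning is unlikely to give you a mostly positive monolayer.

The other candidates are toxicity of the assembled complexes, which reagent alone doesn't reproduce, and, less likely, overexpression. I'd proceed as follows:

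1. Add 100 µM Q-VD-OPh (1 µL of 50 mM DMSO stock per 500 µL medium) 20 minutes before your full dose of complexes, and keep it present for 48 hours, including in any replacement medium. Also try 10 and 30 µM, and keep the lowest fully effective dose. The gain in your line is uncertain, so score viability and expression against matched DMSO in triplicate, floaters included. Wash twice before assaying and include inhibitor-treated empty-vector wells, since the drug or lingering stress could affect transport.
2. If that falls short, compare GFP plasmid, a promoterless plasmid and modified GFP mRNA on one plate, scoring expression and death at 24 and 48 hours. If both plasmids kill and mRNA doesn't, DNA is the likely trigger. If all three kill, try a different delivery chemistry. If the promoterless plasmid is harmless, try a weaker promoter. Separately, try about 1 µM of the STING inhibitor H-151, which could also affect transport. Rescue would implicate STING, though failure wouldn't exclude other sensors.
3. If mRNA works, use it for the transporter. Choose capped, polyadenylated, N1-methylpseudouridine mRNA with little double-stranded contamination. Start with 250 to 500 ng and 0.75 to 1.5 µL MessengerMAX per well of a 24-well plate. It needs no nuclear entry, so it often reaches most cells even near confluence. Assay at about 24 hours, after confirming surface expression.
4. If you'll run the assay for months, or need a polarized monolayer, make a selected lentiviral pool. It takes two to three weeks once you have virus, usually provokes much less sensing, and gives mostly expressing cells. Make a matched empty-vector pool for background transport.

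If you reach step 2, buy ready-made GFP mRNA, so you know within a week whether custom transporter mRNA is worth paying for.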